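Optical density is meant to track bacterial growth by measuring cloudiness. In brown wood hydrolysate, however, bacteria can lighten the medium, probably by degrading its components. Lost colour cancels gained cloudiness, so a growing culture may look stalled. Each culture's own cell-free liquid must be read and subtracted.

Ultraviolet absorbance is similarly used to estimate dipicolinic acid released from boiled spores. Other, unidentified substances absorb at the same wavelength, so a mutant with hardly any can pass as normal. The more selective terbium fluorescence assay tells them apart.

In both assays, a detector pools the target with the sample's own optical contribution. Consider this when planning jobs like the following.

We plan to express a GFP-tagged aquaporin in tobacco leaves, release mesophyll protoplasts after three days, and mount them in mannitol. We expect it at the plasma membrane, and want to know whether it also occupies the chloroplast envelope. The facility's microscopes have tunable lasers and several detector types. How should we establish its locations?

The chloroplast corresponds to the coloured medium and the spore extract, and GFP to the target. As with spores, the error is a false positive, here an extra location. There is no supernatant to subtract, so the emitter must be identified in place.

At the standard 488 nm excitation and 500–535 nm detection, chloroplast autofluorescence can outline the organelle. Neither that shape nor chlorophyll's red emission proves GFP is present.

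1. Image GFP-free protoplasts at identical power, gain and display settings.
2. Compare green-channel lifetimes at the rim, chloroplast interior and labelled plasma membrane. GFP is typically 2–3 ns and autofluorescence usually shorter. Alternatively, unmix spectra against GFP and unlabelled chloroplasts.
3. Treat a rim lacking GFP's signature as autofluorescence.
4. Only if the rim is GFP, use markers or immunogold to distinguish the envelope from adjacent membranes and cytosol.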